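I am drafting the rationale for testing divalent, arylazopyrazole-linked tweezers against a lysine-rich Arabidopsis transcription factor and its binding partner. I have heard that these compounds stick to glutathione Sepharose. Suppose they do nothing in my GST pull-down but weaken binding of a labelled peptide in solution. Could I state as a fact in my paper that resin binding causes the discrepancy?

No, that would overstate it. Most of these tweezers do stick to glutathione Sepharose, as is known from in vitro work with Importin α and Taspase 1. Even there, sticking is only the likely reason for the disagreement. The assays also differ in target, concentrations and readout, and a dilute peptide may simply be easier to block than concentrated whole protein.

For your plant proteins, check first. Incubate bait-free beads and prey with solvent or each compound at assay concentration, then wash. Lasting yellow colour or compound-dependent prey retention lets you state that the pull-down is uninterpretable for that compound, though it does not prove inhibition.

Next, preincubate labelled peptide with tweezer, titrate the partner to saturation, and follow fluorescence anisotropy, recording intensity because quenching alone is not competition. Report apparent KD divided by uninhibited KD, and test hits on the full-length factor without resin.

If your beads fail the control, report that observation as fact and write that resin binding probably explains the discrepancy, noting the other differences between the assays.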